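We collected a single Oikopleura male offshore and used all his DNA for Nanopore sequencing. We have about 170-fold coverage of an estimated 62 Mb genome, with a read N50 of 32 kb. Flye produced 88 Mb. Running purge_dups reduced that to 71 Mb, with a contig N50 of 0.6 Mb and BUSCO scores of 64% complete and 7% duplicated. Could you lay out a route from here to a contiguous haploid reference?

Drafts like yours arise when an animal's haplotypes differ enough to assemble separately. The graph branches, loci appear twice, and contigs stop at the branches. Purging removes some of the extra copies, or haplotigs, but leaves the breaks. The essential move is to take their reads out and assemble again.

1. Keep the longest reads to about 110–125-fold coverage, so that half is still ample. Note your draft's size, N50 and BUSCO scores.
2. Identify haplotigs with purge_dups.
3. Align the current reads to all contigs, haplotigs too, so both alleles compete. Use LAST, then last-split to place each segment uniquely.
4. Remove reads assigned to haplotigs and retain everything else, aligned or not. For split reads, a sensible but untested rule is to remove those with most aligned bases in haplotigs.
5. Build a completely new Flye assembly. Your read lengths suit a 10 kb minimum overlap.
6. Save it and return to step 2, stopping when no haplotigs are found. Choose fresh cutoffs from each coverage histogram, because half depth will now also occur in regions you want to keep.
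7. Tabulate all rounds and select the best tradeoff between contiguity and duplicated BUSCOs. Gains usually come early, and later rounds can be worse. Reject appreciable losses of completeness. Your 64% may be normal for such a fast-evolving animal, so score close relatives with the same settings.
8. Map the unfiltered reads to your selection. Expect full depth apart from hemizygous sex-specific regions and alleles too divergent to align. Then polish.

The product mixes both haplotypes, so it will not serve if you later need them separately. Experience with this procedure is narrow, and whether it beats purging plus long-read scaffolding is unknown. Use your 71 Mb assembly as the baseline for any improvement.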